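How much is left of something after you have switched it off? Some enzymes grip a cluster of iron and sulfur with three cysteines. Replace one, rebuild the cluster chemically, and over half the activity may survive, probably because the excess ingredients fill the weakened site. A real attachment point then looks unnecessary.

Speech researchers have software that should remove the natural wobble from your vowels as you hear them through headphones. Even at zero, much of the wobble can remain, probably through tracking and filtering errors. If you keep correcting your speech, they may wrongly decide that hearing is irrelevant.

The mechanisms differ, but each mistake rests on a zero that nobody measured.

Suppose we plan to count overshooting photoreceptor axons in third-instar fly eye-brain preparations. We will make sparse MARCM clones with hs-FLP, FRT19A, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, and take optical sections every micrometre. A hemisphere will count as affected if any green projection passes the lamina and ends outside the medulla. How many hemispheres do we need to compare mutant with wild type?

Our scoring rule has its own unmeasured zero, the darkness of everything outside a clone. Whatever survives a supposed shutdown gets credited to something else. Gal80 stands where the cysteine replacement and the software setting stood, and anything it fails to silence will be called a clonal axon. That could make both genotypes look affected, however many brains we dissect.

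No analogy tells you where to look, so learn this fact: Bolwig's nerve, the larval optic nerve, is GFP-positive despite Tub-Gal80, for unknown reasons. Even a clone-free preparation should show one bundle running through the optic stalk into the brain. Learn its course in unshocked larvae of the full genotype, exclude it from every stack, and count only axons traceable to green cell bodies in the disc. Then score a pilot that way, and calculate your sample size from the corrected frequencies.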